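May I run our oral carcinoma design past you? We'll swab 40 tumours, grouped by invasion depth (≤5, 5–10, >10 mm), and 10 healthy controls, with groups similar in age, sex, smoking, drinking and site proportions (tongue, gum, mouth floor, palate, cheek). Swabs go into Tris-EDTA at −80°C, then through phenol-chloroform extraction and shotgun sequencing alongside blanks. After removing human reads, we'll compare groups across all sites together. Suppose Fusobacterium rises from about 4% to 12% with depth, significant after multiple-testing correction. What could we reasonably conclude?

Shotgun sequencing of a swab gives each organism's share of the surface community once human reads are removed, so this is a measure of relative abundance. Tongue, gum and cheek do carry different communities, which makes me consider whether pooling them could create the trend. For that, the deeper tumours would have to come disproportionately from Fusobacterium-rich sites, and a threefold rise would need a large imbalance. Your groups have similar site proportions, so site mainly adds scatter within groups, and the result would have reached significance despite it. Pooling is reasonable here. Age, sex, smoking and drinking are balanced too, and the blanks cover reagent contamination.

You could reasonably conclude that Fusobacterium makes up a larger share of the tumour surface microbiota in more deeply invasive oral carcinomas, rising about threefold across this mix of sites, with the healthy controls showing where the normal level sits. It is an association at one time point, compatible with the bacterium promoting invasion or with deeper tumours offering it a better habitat.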